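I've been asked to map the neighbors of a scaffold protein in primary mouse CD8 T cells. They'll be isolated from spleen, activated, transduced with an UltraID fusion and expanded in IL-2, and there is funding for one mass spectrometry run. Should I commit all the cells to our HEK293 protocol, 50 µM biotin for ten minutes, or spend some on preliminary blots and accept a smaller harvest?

What catches my attention is that both dose and duration come from a different cell. Systems differ in how much input they need before anything shows, so a perfectly capable one can look dead under someone else's settings. I remember that the usual Notch reporter in the fly gut marks strongly signaling cells but leaves stem cells dark, although a more sensitive reporter shows that they signal too.

My mouse cells could be those stem cells. If so, our one run would return mostly background, and I'd report that the scaffold has few neighbors.

In expanded primary human T cells, this pulse can fail outright, and the working start is 500 µM for 16 hours. Competition from the cells' own biotin-dependent enzymes is only a proposed explanation, so for mouse cells I have a suspicion that needs testing.

I'll do the blots first, crossing 50 and 500 µM with 2 and 16 hours, all in normal biotin-containing medium. I'll take the mildest condition that clearly exceeds the no-added-biotin lane and differs in pattern from GFP-UltraID, provided that viability and activation are unchanged.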